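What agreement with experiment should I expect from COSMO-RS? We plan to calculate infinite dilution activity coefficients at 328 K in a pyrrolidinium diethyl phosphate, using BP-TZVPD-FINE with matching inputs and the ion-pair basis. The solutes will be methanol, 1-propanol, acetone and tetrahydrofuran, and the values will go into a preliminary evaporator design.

Choosing the costliest level can backfire when some other part of a model limits accuracy, as the interaction model probably does here. FINE can overshoot alkanes tenfold in these liquids, whereas the cheap BP-SVP-AM1 comes closest for hydrocarbons, running low, and BP-TZVP runs lower.

But that failure needs hydrocarbon solutes. You have two alcohols, a ketone and a cyclic ether, the families for which FINE does best, and your liquid and temperature are within its known range.

Go ahead with FINE, and expect errors of roughly 5–30%. Other labs' results are mixed, so make the ordinary check against any measured values you have.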